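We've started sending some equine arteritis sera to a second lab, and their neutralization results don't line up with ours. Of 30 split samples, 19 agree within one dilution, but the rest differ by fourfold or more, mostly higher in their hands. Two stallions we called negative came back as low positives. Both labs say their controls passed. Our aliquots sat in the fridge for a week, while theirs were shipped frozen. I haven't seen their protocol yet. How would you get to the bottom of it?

My best bet is a protocol difference, with complement the first suspect. EAV neutralization is strongly enhanced by it, so absent or weak complement lowers titers and loses low positives. A week in the fridge is unlikely to matter for clean serum, and each lab's controls only show consistency with itself.

Treat both stallions as unresolved meanwhile. Tell the submitting vet, hold breeding and semen shipments, check vaccination records and rebleed, repeating at least 14 days later. A confirmed titer of 1:4 or more without documented vaccination after a negative test calls for semen PCR or virus isolation.

Next, compare both protocols with the WOAH method, which uses Bucyrus virus, RK-13 cells and 10% guinea pig complement in the virus diluent, with sera inactivated at 56°C for 30 minutes. After complement, check virus dose, since too much lowers titers. Compare actual back-titrations, aiming for about 100 to 300 TCID50 per well. Then check virus passage history, incubation times, endpoint rules and whether dilutions are quoted before or after adding virus, which alone gives a twofold offset.

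The quickest experiment is to get their frozen aliquots back for the 11 discordant sera and a few concordant ones. Run them blind beside yours, with both your current complement and a fresh lot, including a weak positive reference serum. If fresh complement lifts the titers, replace yours and keep single-use aliquots at -80°C. If only their aliquots read higher, it's sample handling. If neither changes anything, swap virus stocks, then cells.

Ask to see their serum-only wells for the stallions too. Some herpesvirus vaccines induce antibodies against RK-13 cells, and the resulting toxicity can be mistaken for viral CPE, hiding a low positive in your test or confusing their reading. Using established monolayers reduces this.

If you still disagree, send the disputed sera to a WOAH reference laboratory. If your assay proves insensitive, review recent negatives and add a control near 1:8 to every run.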